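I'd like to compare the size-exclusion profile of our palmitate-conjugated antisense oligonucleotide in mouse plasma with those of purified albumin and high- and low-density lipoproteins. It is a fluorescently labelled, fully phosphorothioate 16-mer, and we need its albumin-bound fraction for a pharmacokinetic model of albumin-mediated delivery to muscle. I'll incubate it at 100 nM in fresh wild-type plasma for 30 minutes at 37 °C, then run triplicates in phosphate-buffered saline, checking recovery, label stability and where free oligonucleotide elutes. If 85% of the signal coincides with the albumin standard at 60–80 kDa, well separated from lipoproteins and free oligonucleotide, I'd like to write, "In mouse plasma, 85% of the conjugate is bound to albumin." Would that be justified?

If 85% of the conjugate were bound to albumin and stayed bound on the column, that share of the fluorescence would elute with the albumin standard. The inference in reverse holds only if nothing else would put it there.

Released dye, column losses and anomalous elution of free oligonucleotide are covered by the planned checks, and the lipoproteins are resolved. Dissociation during the run would tend to move signal into a tail or the free peak. The signal at 60–80 kDa can therefore reasonably be read as protein-bound conjugate.

The column, however, reports size and not identity. Plasma contains other proteins that can elute in or near this window, including transferrin, hemopexin and histidine-rich glycoprotein. Palmitate favours albumin, but a fully phosphorothioate backbone is itself a strong protein ligand, particularly for cationic, heparin-binding proteins such as histidine-rich glycoprotein.

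Albumin's abundance might seem to settle the matter, but the share bound depends on concentration divided by dissociation constant. As an illustration, albumin at 500 µM with a constant of 5 µM gives a ratio of 100, and so does a protein at 1 µM with a constant of 10 nM. At only 100 nM conjugate, that minor protein would not be saturated and could carry half of the bound material. Dilution on the column could further favour the more slowly dissociating complex. The same peak could thus arise from albumin alone or from a mixture of carriers, with different implications for muscle delivery.

Purified standards and triplicates cannot distinguish these cases. Nor would simply running albumin-depleted plasma, since displaced conjugate could move to other carriers. A more direct test is rapid immunocapture of albumin from the collected peak, measuring how much fluorescence leaves with it, alongside control-antibody beads and conjugate bound to purified albumin to gauge nonspecific capture and dissociation.

The proposed sentence is therefore not justified. The result should read, “85% of the signal co-eluted with albumin-sized plasma proteins,” and should not enter the model as the albumin-bound fraction until that capture has established albumin's share.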